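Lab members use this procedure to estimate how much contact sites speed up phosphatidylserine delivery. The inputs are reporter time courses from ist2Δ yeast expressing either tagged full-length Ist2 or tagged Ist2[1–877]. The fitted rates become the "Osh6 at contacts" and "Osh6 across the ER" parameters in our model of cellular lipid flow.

1. Hold off fitting the second parameter. Ist2[1–877] tends to mislocalize and apparently aggregate, so its rate may reflect lost protein. Another plasma membrane anchor rescues it, suggesting that its disordered tail needs both ends attached.
2. Image your transformants beside full-length Ist2, because labs' results are mixed.
3. Pilot residues 704–761, with a spacer, on a well-behaved ER protein. This untested graft avoids the long free tail.
4. Fit rates only after confirming a nuclear ring and binding-site-dependent Osh6 recruitment, since the model assumes both.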